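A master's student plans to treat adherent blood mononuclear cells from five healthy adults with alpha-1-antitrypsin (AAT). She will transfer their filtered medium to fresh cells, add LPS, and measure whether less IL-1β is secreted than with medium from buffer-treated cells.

1. Most people would take any available AAT and match its concentration. What goes wrong?

Prolastin, recombinant AAT, affinity-purified AAT and oxidized Zemaira yield no detectably inhibitory filtrate. Native Zemaira does yield it.

2. Would high thiol content validate a substitute?

No. Free Cys232 probably explains the activity, but another oxidation-sensitive property might. Substitutes need piloting beside Zemaira in several donors.

3. What should she do?

She should treat cells with native Zemaira at 4 mg/ml for 30 minutes without serum, filter at 3 kDa, and include buffer and cell-free controls.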